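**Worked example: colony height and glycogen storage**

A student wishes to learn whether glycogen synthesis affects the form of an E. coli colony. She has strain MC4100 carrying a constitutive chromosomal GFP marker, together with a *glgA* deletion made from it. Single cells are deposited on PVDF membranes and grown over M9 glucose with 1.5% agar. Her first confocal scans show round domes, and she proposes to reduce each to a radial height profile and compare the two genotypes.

Averaging around a centre is valid when a colony looks alike in every direction. On membranes, this can fail for motile E. coli. The agar lies below the filter and does not restrain the cells, so flagellar movement can produce irregular colonies that differ among replicates. Such strains are best rebuilt in a ΔfliC parent.

MC4100, however, has a frameshift in *flhD*, which encodes part of the master regulator of flagellar genes. It makes no flagella, and neither does its *glgA* derivative. Deleting *fliC* would gain nothing, and the student should proceed as she proposed.

1. Grow both strains in LB for five hours. Dilute about 1:5,000 into M9 with 0.5% glucose and shake at 37°C for 16–22 hours, back-diluting to hold OD600 below 0.6.
2. Filter diluted cells onto sterile 0.45 µm PVDF, and verify under the microscope that they lie singly and far apart.
3. Transfer each membrane at once, cells upward, to a 35 mm dish holding 8 mL of the agar medium. Incubate at 37°C.
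4. Scan both genotypes at the same age, such as 24 hours. Timing matters because growth turns from exponential to linear at roughly 24–32 hours.
5. Trace the outer surface. GFP cannot mature in the anoxic interior, so the fluorescent volume understates size.
6. Locate the centre, make the routine check that profiles agree across directions, and calculate the mean height in successive concentric rings.
7. Overlay profiles from independent cultures. Compare height, diameter and local slope, which is the change in height between neighbouring rings divided by their spacing. Slopes can reveal altered curvature even where overall dimensions match.

A consistent difference that exceeds the spread among replicates can then be read in the ordinary way, as a shape phenotype of the mutant relative to its marked parent.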